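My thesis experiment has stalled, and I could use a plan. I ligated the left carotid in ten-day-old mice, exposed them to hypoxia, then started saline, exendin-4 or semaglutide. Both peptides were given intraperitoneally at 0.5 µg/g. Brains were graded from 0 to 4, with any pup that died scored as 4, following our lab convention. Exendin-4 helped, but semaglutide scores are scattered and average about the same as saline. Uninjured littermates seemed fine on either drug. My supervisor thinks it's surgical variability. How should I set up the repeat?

Build the repeat around blood glucose. In injured pups, that semaglutide dose can cause fast, long-lasting hypoglycaemia and deaths even though exendin-4 is tolerated. Because low glucose aggravates brain damage, an unchanged repeat could hide a real benefit again, however consistent your surgery. Healthy-looking uninjured littermates don't rule this out.

1. Today, count the deaths in each group and plot survivors' scores beside the full data. Those automatic 4s may be cancelling protection, although survivors alone cannot prove efficacy.
2. Make glucose profiles your first experiment. Test injured pups on all three treatments just before injection, then at half an hour, 2 hours and 24 hours.
3. Where levels drop, start with 2 mg/g glucose by mouth. Keep measuring, since one feed may not cover a fall lasting all day.
4. Optimise the peptides independently. Semaglutide is long-acting, so begin with one injection of 0.1, 0.25 or 0.5 µg/g. You want protection together with normal glucose and no more deaths than in controls.
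5. Collect brains from a few additional pups 30 minutes after injection for cAMP. A rise is indirect evidence that the drug engages the brain. Moving to subcutaneous dosing slows its action without removing the glucose risk.
6. For the main repeat, cross saline, 0.5 µg/g and your lower dose with glucose or no glucose. The key comparison is 0.5 µg/g plus glucose against saline plus glucose. Benefit that appears there, but not without support, points to masking. Changing only to a lower dose with glucose would leave you unsure which change helped.
7. Follow body temperature after reunion with the dam, so that you don't mistake cooling for direct protection.

The evidence behind this is limited to one strain treated straight after injury, and nobody knows why the drugs differ. Treat the doses as provisional. If your glucose profiles are normal, look next at drug exposure, timing and sample size.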